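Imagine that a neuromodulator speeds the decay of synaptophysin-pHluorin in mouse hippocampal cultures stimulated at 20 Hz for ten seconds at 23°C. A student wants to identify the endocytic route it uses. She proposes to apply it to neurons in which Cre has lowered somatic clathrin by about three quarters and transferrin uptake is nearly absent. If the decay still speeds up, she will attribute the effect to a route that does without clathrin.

**1. Which number should catch your eye?**

A quarter of the clathrin remains. At that level, transferrin uptake is largely blocked but vesicle retrieval runs almost normally, and it takes about 90% loss to inhibit retrieval strongly. The neuromodulator could still be accelerating a clathrin-dependent route.

**2. What should she do instead?**

She should extend depletion to about 90%, roughly six days after Cre. On each day she should measure somatic and bouton clathrin, transferrin uptake, and peak-normalized retrieval with and without the neuromodulator, then plot both processes against residual clathrin. This also tests whether the pattern applies to her cultures, which matters because laboratories differ. Any block needs rescue by wild-type heavy chain, acid quenching of the stranded reporter, and undiminished AP2 and dynamin.

**3. What can she conclude?**

If accelerated retrieval persists, she can say only that it withstands the loss she measured. If it fails at depth and is rescued, she should classify it as clathrin-dependent, reserving "direct" until acute inactivation agrees, and continue at that depth.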